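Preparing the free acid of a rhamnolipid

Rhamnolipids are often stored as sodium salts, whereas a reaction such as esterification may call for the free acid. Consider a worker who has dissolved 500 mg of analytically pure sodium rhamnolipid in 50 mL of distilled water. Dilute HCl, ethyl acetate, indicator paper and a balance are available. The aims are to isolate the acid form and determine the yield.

Acidify the solution thoroughly, to about pH 2, because protonation is what drives rhamnolipid into the solvent. Indicator paper is accurate enough, and a small overshoot needs no correction if the extraction follows promptly.

Finer control is needed with culture supernatants. There, either excess or insufficient acid encourages an interphase, thought to consist of proteins and peptides, which withholds product from the solvent. Such samples call for a pH near 3 in minimal medium and an assay of the organic phase. The present solution contains only a pure salt and distilled water, so that source of loss is absent and the ordinary workup applies.

Extract three times with 25 mL portions of ethyl acetate, venting the funnel and collecting the upper layer each time. Wash the combined portions with brine, dry them with sodium sulfate, and filter. Remove the solvent under reduced pressure until the weight is steady. Convert the product and starting masses to moles, using the molar masses of the acid and salt respectively. Their ratio is the yield.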